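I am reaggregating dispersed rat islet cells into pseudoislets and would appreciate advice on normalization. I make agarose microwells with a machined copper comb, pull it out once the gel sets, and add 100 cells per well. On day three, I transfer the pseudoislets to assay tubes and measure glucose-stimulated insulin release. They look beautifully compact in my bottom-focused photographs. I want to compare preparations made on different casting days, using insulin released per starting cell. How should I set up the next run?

Most people would begin by dividing insulin release by 100. However, 100 is at best a ceiling on the average starting count. Pulling out the comb can tear the agarose, and rough walls can catch anywhere from a tenth to half of the cells. Most may still be there on transfer day, while the rest look like a perfect pseudoislet. A difference between castings could then pass for a difference in secretion. That range rests on little evidence, so measure your own loss.

1. Keep the suspension stirred and count about ten test dispenses.

2. Choose a fixed early starting time. Using fluorescently labeled cells in several spare wells from every casting, image from the rim to the floor and count all cells outside the aggregate. This matters most, because your present photographs miss the walls.

3. Subtract that count from the delivered count to get the starting number. Divide the result by the delivered count to get the collected fraction.

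4. Verify the starting number by counting nuclei in a few early pseudoislets.

5. Divide insulin per pseudoislet by its casting's starting number. Report seeded and starting numbers separately, with standard deviation, number of wells and time. If the walls are clear, the delivered count will do.

If losses prove large or erratic, do not count on polishing, coating or waiting. Try shaping wells with air. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Center a flat-tipped needle with a 260 µm bore 3 mm above the liquid, and blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust flow and height together, since a weak, distant jet leaves no proper cavity and a strong, close one makes the liquid oscillate. Then image your cells settling. They should descend within minutes, and stragglers on the walls suggest surface defects.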